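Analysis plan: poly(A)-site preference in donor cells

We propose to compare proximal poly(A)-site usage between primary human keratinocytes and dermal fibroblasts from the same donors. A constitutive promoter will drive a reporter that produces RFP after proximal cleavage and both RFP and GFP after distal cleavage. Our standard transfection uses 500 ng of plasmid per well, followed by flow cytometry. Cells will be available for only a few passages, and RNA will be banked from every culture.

A pilot will determine how the reporter is delivered. Between the cancer lines HepG2 and HeLa, transient transfection conceals much of a difference in site choice that shows clearly after piggyBac integration. Primary skin cells with a constitutive promoter might suffer the same loss of contrast, and we will check this before spending scarce passages on selection.

The banked RNA will first be assayed by 3′-end sequencing to establish whether, and in which direction, the cell types differ. Each type will then receive 500 ng or 50 ng of either the reporter or a control with its proximal site deleted. The readout will be log2(RFP/GFP) among live cells expressing both colours, compared within each donor.

A dose will qualify only if it gives a distinct separation that agrees with the sequencing. Neither a slight trend nor a good response to site strength within one cell type will count.

The main study will use a qualifying dose. If there is none, we will attempt piggyBac integration under the same criterion, and failing that, we will report the comparison from endogenous RNA alone.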